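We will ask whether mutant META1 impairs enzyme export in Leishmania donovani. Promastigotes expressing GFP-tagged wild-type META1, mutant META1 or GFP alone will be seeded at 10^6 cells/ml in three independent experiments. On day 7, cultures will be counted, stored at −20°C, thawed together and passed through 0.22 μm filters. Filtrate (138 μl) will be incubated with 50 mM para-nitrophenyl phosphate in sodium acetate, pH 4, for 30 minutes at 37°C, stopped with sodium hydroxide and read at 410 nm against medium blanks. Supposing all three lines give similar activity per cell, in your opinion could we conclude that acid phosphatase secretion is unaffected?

No. As written, the assay cannot separate secreted enzyme from enzyme that was still in the cells, because the cultures are frozen before they are filtered.

A little lysis during seven days of growth might add only a modest background. Freezing whole cultures at −20°C without cryoprotectant and then thawing them, however, will rupture a large share of the promastigotes. Their soluble acid phosphatases, including enzyme awaiting export, will pass through a 0.22 μm filter, as will small membrane fragments carrying the abundant surface phosphatase. Para-nitrophenyl phosphate detects all of these, and medium blanks correct for none of them.

A mutant that retained its enzyme could therefore release it on thawing and read much like the controls. Similar values could mean either normal secretion or a masked defect.

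On day 7, count the cells and check viability, pellet them gently while fresh, and filter the supernatant before freezing it. Assay the pellets separately to obtain the fraction exported, and check the supernatant for a cytosolic marker such as glucose-6-phosphate dehydrogenase. Similar secreted activity with little leakage would then support your conclusion.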